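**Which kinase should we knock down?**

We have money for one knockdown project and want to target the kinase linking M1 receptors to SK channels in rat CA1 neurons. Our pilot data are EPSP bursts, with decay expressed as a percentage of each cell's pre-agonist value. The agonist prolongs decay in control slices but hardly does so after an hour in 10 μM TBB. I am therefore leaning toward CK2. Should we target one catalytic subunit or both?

**Best answer**

Hold the order, because your pilot has not yet implicated CK2. TBB can prolong EPSPs by itself, even with SK channels blocked. The agonist may then have little room to slow them further while still inhibiting SK normally. Your percentages hide that shifted starting point.

Choose the target from SK current:

1. Incubate slices for at least an hour in vehicle, a CK2 inhibitor (10 μM TBB or 10 μM TMCB, separately), or the PKC inhibitor Go6976 (200 nM).
2. Use gramicidin perforated patch in 1 μM TTX and 10 μM XE-991.
3. Step from −50 to +10 mV for 100 ms, measuring the tail on return at baseline, in agonist, then in 100 nM apamin.
4. Calculate the surviving fraction, F = (I_agonist − I_apamin)/(I_baseline − I_apamin).

Pursue the kinase whose inhibition moves F toward 1 relative to vehicle, judged with confidence intervals. It may be PKC, although somatic currents can miss regulation in spines. Labs disagree about these drug effects, so check your pilot's baseline decays in milliseconds today.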